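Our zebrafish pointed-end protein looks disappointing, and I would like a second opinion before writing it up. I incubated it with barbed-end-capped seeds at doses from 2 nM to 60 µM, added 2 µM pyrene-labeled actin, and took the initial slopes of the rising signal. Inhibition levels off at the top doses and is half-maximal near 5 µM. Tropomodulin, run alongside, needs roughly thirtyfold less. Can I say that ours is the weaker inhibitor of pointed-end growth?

Your data support that statement. A weak-looking capper deserves another assay when its ranking comes from shrinking filaments, because slowing subunit loss can take far more protein than blocking addition. You supplied 2 µM monomers, well above the pointed-end critical concentration of about 0.6 µM, so your filaments were growing. Your doses also covered the nanomolar range and bracketed the midpoint.

Go ahead with the ordinary analysis. Divide each slope by the slope for seeds without a pointed-end capper to obtain the relative rate r. For each protein, fit r = 1 − A·c/(K + c), taking c as the dose, A as the greatest fractional inhibition, and K as the midpoint. Give both fitted parameters with their uncertainties, and use the ratio of the two K values to express the difference in potency.

In the paper, call K an apparent dissociation constant, since it comes from rates and you have not measured binding directly. State that the zebrafish protein inhibits pointed-end elongation about thirtyfold less potently than tropomodulin under your conditions.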